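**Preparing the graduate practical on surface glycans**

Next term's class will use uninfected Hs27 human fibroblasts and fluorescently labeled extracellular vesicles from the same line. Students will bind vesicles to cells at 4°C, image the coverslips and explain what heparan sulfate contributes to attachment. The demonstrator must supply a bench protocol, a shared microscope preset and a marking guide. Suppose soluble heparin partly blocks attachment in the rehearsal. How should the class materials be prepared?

The usual approach reads heparin blocking as evidence that heparan sulfate (HS) is the receptor and sets untreated samples near full brightness, ready to show a loss. Its flaw is that a soluble competitor can block attachment without its surface counterpart being the receptor. Hs27 vesicle preparations bind heparin and are partly blocked by it, yet digesting HS from either the cells or the vesicles raises cold binding about 2- to 2.5-fold. Results differ between labs, so run these steps on our cultures before writing the answers.

1. **Digest the cells.** Use heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL for one hour at 37°C. Give matched coverslips the same handling without enzyme, so that the incubation itself is controlled for.
2. **Immunostain spare coverslips for HS.** Students can interpret the comparison only if the sugar has been removed.
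3. **Chill the cells and add equal vesicle doses.** Use 5 × 10^10 vesicles/mL for one hour at 4°C, then wash and fix. Cold binding measures attachment, so keep conclusions about uptake out of the worksheet.
4. **Build the preset on the brightest condition.** Keep it below saturation, with room for a several-fold rise as well as a fall. A preset that nearly fills the range with the control can make an increase look small at every bench.
5. **Image paired repeats with identical settings.** This shows which direction the class should expect from our cells and reagents.
6. **Retain heparin competition as a separate exercise.** It lets students see that adding a mimic and removing the native molecule ask different questions.

Write the marking guide from the paired rehearsal, and award credit for judging the role of HS from digestion.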